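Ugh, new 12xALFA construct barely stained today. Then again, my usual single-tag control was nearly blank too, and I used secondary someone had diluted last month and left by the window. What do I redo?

Redo the staining with freshly diluted secondary, and leave the construct alone. Your usual control failed too, so today says nothing about the 12xALFA, and a month of daylight and room temperature could easily have ruined that antibody.

- Dilute from a stock kept cold and dark, at your usual concentration or about 1:500. Incubate for an hour at room temperature, covered, then wash three times for five minutes.
- Run the single-tag control, the 12xALFA and an untagged or no-primary sample together, imaging them with identical settings.
- If today's samples are still wet or in non-setting mountant, wash them in PBS and add fresh secondary for a quick answer. The old antibody may be occupying sites, so a weak result still calls for new samples.

If the control comes back, the secondary was the culprit and you can judge the new construct. If it stays blank, check the microscope with a slide you know is bright, confirm that the secondary matches your ALFA reagent's species, and then try a fresh aliquot of that reagent.

Only if the control works and the 12xALFA stays dim would I sequence the construct and check its size on a blot, since tandem repeats can be lost during cloning. Set your exposure on the brightest sample, because saturation would hide any gain from the extra tags.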